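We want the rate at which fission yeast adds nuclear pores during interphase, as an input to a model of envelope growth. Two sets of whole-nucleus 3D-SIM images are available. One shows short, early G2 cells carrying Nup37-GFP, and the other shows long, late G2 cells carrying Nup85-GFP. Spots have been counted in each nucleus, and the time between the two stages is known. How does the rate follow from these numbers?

Start with N real pores. Blur merges neighbors, leaving a fraction r. The tagged nucleoporin contributes a reproducible factor m, and the experiment contributes a factor e. As a working model, the count is

C = N × r × m × e.

Estimate r at each density by analyzing simulated nuclei with your microscope's blur and noise, and define K = C/r. Then

K_late/K_early = (N_late/N_early) × (m_late/m_early) × (e_late/e_early).

The existing images therefore cannot separate pore addition from the change of marker. Equal brightness or a shared subcomplex does not make the m values equal.

Both unwanted ratios cancel when one marker is imaged at both stages in one experiment. Do this over independent replicates, using the early cells as each experiment's control:

R = mean K_late / mean K_early.

The fractional addition rate is (R − 1)/Δt. Multiplying by mean K_early gives pores per unit time, but restores m, so state the marker.

Marker factors are unexplained and only thinly documented. To check yours, image both strains together, give each its own baseline, and compare their R values.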